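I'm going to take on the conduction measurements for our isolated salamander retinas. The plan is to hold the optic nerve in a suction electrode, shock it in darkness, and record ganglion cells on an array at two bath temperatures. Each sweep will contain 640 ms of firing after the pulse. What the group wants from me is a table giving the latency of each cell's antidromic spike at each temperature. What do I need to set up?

The usual approach is to align spikes to the shock and read the response straight from the raster, and its flaw is that timing cannot reveal what causes the later firing. That matters when someone credits gap junctions with the excitation over the next tens of milliseconds. In salamander, that excitation usually survives a gap-junction blocker that removes the subsequent suppression in most cells, so a claim about coupling needs a separate drug test for each phase.

My table, though, contains only antidromic latencies. Those spikes travel from the electrode back along the recorded cell's own axon and arrive at about 5 ms. Whatever produces the later firing has no bearing on that measurement, so the ordinary approach is right and I need no blockers.

I'll align the sweeps to pulse onset, blank the artifact in the first few milliseconds, and pick out the early, tightly locked spike. Then I'll tabulate its median latency and spread for each cell at both temperatures.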